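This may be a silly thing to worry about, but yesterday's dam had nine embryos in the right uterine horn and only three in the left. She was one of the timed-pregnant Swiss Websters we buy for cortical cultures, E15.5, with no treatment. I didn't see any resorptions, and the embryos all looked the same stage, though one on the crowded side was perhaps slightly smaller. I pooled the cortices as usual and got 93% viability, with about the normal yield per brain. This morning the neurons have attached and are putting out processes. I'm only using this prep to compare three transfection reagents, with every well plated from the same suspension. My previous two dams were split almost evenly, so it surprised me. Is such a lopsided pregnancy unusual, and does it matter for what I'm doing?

No, a nine and three split isn't unusual, and it doesn't matter for your experiment. Each horn is supplied by its own ovary, the two ovaries often release different numbers of eggs, and mouse embryos don't redistribute between horns. With twelve embryos, chance alone gives a split at least that uneven about one time in seven.

One slightly smaller embryo is also ordinary, especially in a fuller horn. Your viability, yield and early outgrowth all indicate a healthy prep, and because every well came from one suspension, any differences between embryos are shared equally across the three reagents.

Go ahead with the transfections as planned.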